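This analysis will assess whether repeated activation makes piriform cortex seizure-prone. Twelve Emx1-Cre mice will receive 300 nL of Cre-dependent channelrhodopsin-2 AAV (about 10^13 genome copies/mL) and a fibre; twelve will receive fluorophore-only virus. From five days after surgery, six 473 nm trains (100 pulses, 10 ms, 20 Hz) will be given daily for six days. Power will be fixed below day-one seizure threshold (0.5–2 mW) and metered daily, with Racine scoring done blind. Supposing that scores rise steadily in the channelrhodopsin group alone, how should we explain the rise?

I'd like to read rising scores as kindling, but that requires the stimulus to stay constant. Metering fixes the light, while the drive to the neurons also depends on how much channelrhodopsin they carry. Stimulation runs from day five to day ten after injection, and AAV expression typically climbs steeply then, taking roughly three to four weeks or more to level off.

Could that be enough? I think so. Photocurrents could plausibly rise severalfold, recruiting more cells and making them follow 20 Hz more reliably. With power set below the first day's threshold, that could produce progressively worse seizures in an unchanged circuit. The fluorophore group covers surgery and heating, but has no opsin to accumulate.

So I couldn't attribute the rise to repeated activation. Increasing expression is likely to contribute, real kindling may too, and this design can't separate them. I'd wait four to six weeks before starting, and check that responses to single test pulses are stable beforehand. I'd also add channelrhodopsin mice that receive their first trains on the others' final day, at power chosen by the same rule and timing. If they seize just as severely, expression explains the rise. If only the repeatedly stimulated mice do, I'd call it kindling.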